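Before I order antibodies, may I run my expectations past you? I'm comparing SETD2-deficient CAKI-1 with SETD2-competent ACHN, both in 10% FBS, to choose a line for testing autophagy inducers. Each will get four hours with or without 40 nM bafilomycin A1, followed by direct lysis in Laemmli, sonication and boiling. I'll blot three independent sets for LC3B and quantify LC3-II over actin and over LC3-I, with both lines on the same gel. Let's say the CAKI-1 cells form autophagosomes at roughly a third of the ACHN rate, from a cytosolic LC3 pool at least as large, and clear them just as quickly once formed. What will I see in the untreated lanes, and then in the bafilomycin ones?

Let's start with what the LC3-II band measures: lipidated LC3 present on membranes at lysis. At steady state, that is roughly the formation rate multiplied by its lifetime. With a third of the formation and the same lifetime, we get a third as much in CAKI-1. Bafilomycin blocks removal, so each line then gains LC3-II in proportion to its formation rate.

Could a weaker band simply reflect less LC3B transcription? That would have to act by shrinking the supply of LC3 protein, and we have stipulated a cytosolic pool at least as large. Direct Laemmli lysis recovers both forms, so we should see ample LC3-I beside the weak LC3-II.

Could LC3-II on other membranes hide the difference? It would have to rival the autophagosomal pool and favour CAKI-1, which we have no reason to expect in these fed cultures. If formation were actually equal, we would see similar absolute gains with bafilomycin.

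So in untreated lanes, we expect CAKI-1 to show roughly a third of ACHN's LC3-II over actin, with a lower LC3-II over LC3-I ratio too. With bafilomycin, both rise, but CAKI-1 stays lower and gains about a third as much. For illustration, ACHN might go from 3 to 9 while CAKI-1 goes from 1 to 3. The fold increases can therefore match, so we read flux from the treated minus untreated difference in LC3-II over actin.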